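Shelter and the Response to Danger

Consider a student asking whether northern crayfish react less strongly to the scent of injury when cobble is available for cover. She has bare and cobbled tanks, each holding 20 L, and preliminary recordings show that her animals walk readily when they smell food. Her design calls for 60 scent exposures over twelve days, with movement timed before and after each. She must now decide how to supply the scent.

Most people would kill a donor every morning, since the cue is said to spoil within hours. Doing so makes donor and day inseparable. It is also unnecessary, because promptly frozen wound rinse retains activity for roughly a month. One pool from three animals can replace all twelve.

The student should chill three crayfish of mixed sex for ten minutes and kill them by midline splitting. She sections each through both claw palms and three abdominal joints, washing every exposed face with 10 mL of water. The combined, filtered rinse goes immediately into a −20°C freezer in 20 mL aliquots.

Dilution makes this small stock sufficient. Each day, one thawed aliquot plus 180 mL of water provides five 40 mL doses, to be used within 3.5 hours. Tenfold dilution leaves a margin, since a hundredfold should still work, although a thousandfold is too weak.

Experience with freezing differs among laboratories. She should therefore intersperse water controls from first day to last and confirm that the cue keeps producing the larger proportional drop in movement.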